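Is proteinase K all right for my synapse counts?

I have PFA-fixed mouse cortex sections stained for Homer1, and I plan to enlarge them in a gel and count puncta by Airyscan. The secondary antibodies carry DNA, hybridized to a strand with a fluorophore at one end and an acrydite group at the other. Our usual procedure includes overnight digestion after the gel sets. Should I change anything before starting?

Best answer: Digest as usual. Softening endangers dyes whose only link to the gel is a protein, as with HaloTag ligands. For those, lightly anchored brain in a high-acrylamide, low-acrylate gel can double in water without softening, though labs' mixed results make a test section necessary. Your fluorescent strand carries acrydite, which joins the polymer directly, so it remains when the antibody is destroyed. Polymerize, run your proteinase K step and expand normally. Compare one section before and after for distortion and missing puncta, then process the batch.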